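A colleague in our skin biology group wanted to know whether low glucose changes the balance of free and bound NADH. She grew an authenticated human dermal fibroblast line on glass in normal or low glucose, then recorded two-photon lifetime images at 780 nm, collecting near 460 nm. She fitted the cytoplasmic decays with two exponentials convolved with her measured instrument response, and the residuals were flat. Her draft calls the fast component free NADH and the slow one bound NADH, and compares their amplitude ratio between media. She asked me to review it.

A decay fit sorts light by lifetime, so any emitter that shares the color and approximate lifetime of bound NADH gets counted with it. This causes trouble in keratin-rich cells such as keratinocytes. Keratin fluoresces blue, decays in about 1.5 ns, and inflates the slow amplitude without spoiling the fit, especially with excitation from about 780 nm upward. For those cells, I would request imaging at 720–750 nm, an excitation sweep, and keratin controls.

Her dishes, however, contain only dermal fibroblasts. Although these come from skin, they build their intermediate filaments from vimentin and have no appreciable keratin. Her wavelength therefore gives no reason to repeat the work, and the conventional assignment is appropriate.

She should proceed as drafted, dividing the fast amplitude by the slow amplitude to obtain a₁/a₂ for each cell. She can then average within each independent culture and compare the two media. A lower value indicates a larger bound share, with the ordinary qualification that NADPH also contributes to cellular signals. I recommend accepting the analysis.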